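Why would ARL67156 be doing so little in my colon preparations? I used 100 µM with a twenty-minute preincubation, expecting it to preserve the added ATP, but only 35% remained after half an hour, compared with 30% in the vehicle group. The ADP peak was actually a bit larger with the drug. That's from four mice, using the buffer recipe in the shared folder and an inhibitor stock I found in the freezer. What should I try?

ARL67156 is probably working, but on the wrong step for you. It is a weak competitive inhibitor that largely spares NTPDase2, and in mouse colon it can block ADP breakdown much better than ATP breakdown. Your larger ADP peak fits that, while 35% versus 30% in four mice could easily be noise.

I would try POM-1 at 100 µM alongside ARL67156 and vehicle, using matched pieces from each mouse. Sample at 0, 2, 5, 10 and 30 minutes and compare initial rates, since a late endpoint can hide partial inhibition. POM-1 also blocks some P2 receptors, which matters if you measure contractions. PSB-16131 is worth considering if you specifically suspect NTPDase2, but check its activity against the mouse enzyme.

Too much substrate is the next suspect, because ATP outcompetes the drug. If you add 100 µM or more, drop to 2 to 10 µM if detection allows.

The freezer stock comes last. Test it against fresh inhibitor with ADP as the substrate: protection by both clears the old stock, whereas protection only by the fresh one means you should discard the old one.

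If ATP still disappears with POM-1, suspect intestinal alkaline phosphatase, particularly with the mucosa attached. Try removing the mucosa or adding 5 to 10 mM L-phenylalanine, as levamisole inhibits that isoform poorly.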